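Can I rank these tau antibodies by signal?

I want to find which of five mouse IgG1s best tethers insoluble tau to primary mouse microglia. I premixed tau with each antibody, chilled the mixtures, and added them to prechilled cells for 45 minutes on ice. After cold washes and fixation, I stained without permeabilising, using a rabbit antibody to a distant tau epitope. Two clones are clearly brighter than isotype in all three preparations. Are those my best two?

Yes, for tethering tau to the cell surface, take the brightest two.

Brightness can mislead when warm microglia spend hours taking up a low dose of tau. Fcγ receptor engagement then promotes lysosomal breakdown, so an effective antibody may leave cells dimmer while poorly cleared complexes accumulate. Your cells stayed cold from addition to fixation. That essentially stops internalisation and delivery to lysosomes, so antibody-driven degradation cannot have reversed your ranking.

Analyse it as an ordinary binding assay. Subtract the background from untreated cells, calculate tau signal per cell, and divide by the matched isotype value within each preparation. Rank from highest to lowest at equal antibody concentrations, ideally across a titration. Look at cell-free areas to make sure that aggregates are not just sticking to the plate, and use antibody-only wells to exclude cross-reaction of your secondary. Adding anti-CD16/CD32 should reduce the signal if those receptors do the tethering.

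Report the result as surface binding, since clearance would need its own experiment.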